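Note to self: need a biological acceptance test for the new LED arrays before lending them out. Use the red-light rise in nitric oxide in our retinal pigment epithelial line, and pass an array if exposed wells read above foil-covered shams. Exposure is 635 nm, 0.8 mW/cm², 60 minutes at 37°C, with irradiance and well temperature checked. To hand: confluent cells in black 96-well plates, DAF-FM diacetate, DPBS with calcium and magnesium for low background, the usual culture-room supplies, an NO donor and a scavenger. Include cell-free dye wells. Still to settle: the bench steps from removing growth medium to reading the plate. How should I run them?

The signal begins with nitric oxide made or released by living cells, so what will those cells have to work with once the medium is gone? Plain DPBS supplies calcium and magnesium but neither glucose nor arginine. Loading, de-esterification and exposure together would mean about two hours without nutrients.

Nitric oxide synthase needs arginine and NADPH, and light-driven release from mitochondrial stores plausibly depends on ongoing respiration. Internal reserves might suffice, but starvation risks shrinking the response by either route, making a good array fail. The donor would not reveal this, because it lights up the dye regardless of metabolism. Would any fuel do? Substrates feed respiration by different routes, but argument cannot say which will support this response. The guidance here is empirical and rests on thin evidence. In retinal pigment epithelial cells, red light can raise the signal modestly with 8 mM pyruvate, do nothing detectable without substrate, and lower it with succinate. The reason is unsettled, and glucose or arginine cannot be assumed to substitute.

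I would use DPBS with 8 mM sodium pyruvate throughout. Remove the medium, rinse twice with warm buffer, and add 100 µL containing 5 µM DAF-FM diacetate per well, including the cell-free wells. Add donor and scavenger to their control wells. Leave the dye in for the 60-minute exposure at 37°C, with foil-covered shams on the same plate. Read immediately without washing, at about 495 nm excitation and 515 nm emission, and subtract the blanks.

On the first plate, use a trusted array and include plain DPBS wells with their own shams, to see whether fuel matters in our line. Start judging new arrays once the pyruvate wells show a rise beyond replicate scatter.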